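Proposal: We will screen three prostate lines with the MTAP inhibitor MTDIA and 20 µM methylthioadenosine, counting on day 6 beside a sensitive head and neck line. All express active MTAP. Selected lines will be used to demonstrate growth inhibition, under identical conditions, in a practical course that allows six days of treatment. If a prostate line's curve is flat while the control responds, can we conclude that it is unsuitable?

Review: Loss of the target would be the usual concern, but every line has the enzyme.

A single endpoint that suits a fast control can misclassify slower cases, much as mouse stem-cell brain barriers, which seal in a week, look defective on a two-day human schedule. Indeed, prostate lines unresponsive at six days can have nanomolar IC50s by day 12, possibly after compensating by raising MTAP. Calling one resistant would require about twelve days with added methylthioadenosine.

That error, however, needs a question about eventual sensitivity. Yours is whether students will see inhibition within six days. A line that responds the following week is as unsuitable as one that never does. Run the screen as written, drop the flat lines from the course, and record them as showing no inhibition at six days under class conditions.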